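Can a dose be trusted outside the conditions that produced it? Bacillus subtilis recovers in broth from a concentration of the oxidant diamide that prevents every colony on agar. Probably a crowded culture uses the chemical up, while isolated cells keep receiving more. A dosing rule can depend on circumstances that it never mentions.

Here is a typical request to our facility.

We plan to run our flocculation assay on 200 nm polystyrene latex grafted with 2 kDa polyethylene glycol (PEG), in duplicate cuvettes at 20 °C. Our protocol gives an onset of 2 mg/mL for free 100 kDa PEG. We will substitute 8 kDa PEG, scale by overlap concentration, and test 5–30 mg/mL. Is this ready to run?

The range rests on a conversion imported from simpler systems, and imported conversions understate how much a new case differs. Overlap scaling is your broth dose, and the grafted surface is your agar. Short coils may slip into that layer, although nobody has established this. Whereas the bacterial dose overshoots, yours will fall short, and every cuvette will probably remain dispersed.

Please revise it before booking. On this latex, 2–8 kDa PEG takes about 40–50 times the long-chain mass concentration, putting onset near 80–100 mg/mL. The evidence is slight, so bracket that with a blank and 40, 60, 80, 100, 125 and 150 mg/mL. Bring a 300 mg/mL stock for 1:1 mixing, and inspect the cuvette bottoms, because the latex settles rapidly once it separates.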